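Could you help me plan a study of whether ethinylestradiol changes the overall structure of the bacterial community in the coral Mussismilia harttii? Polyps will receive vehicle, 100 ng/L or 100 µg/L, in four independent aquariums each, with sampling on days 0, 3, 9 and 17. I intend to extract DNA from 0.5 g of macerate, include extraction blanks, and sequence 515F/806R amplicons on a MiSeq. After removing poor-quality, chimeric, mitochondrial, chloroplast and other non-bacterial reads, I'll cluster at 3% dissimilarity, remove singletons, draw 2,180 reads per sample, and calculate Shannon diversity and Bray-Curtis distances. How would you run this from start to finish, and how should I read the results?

The main thing to check early is how many bacterial reads survive filtering, because 515F/806R also amplifies coral mitochondrial and plastid sequences. Even a 90% loss from 50,000 reads leaves 5,000, so a small pilot should establish enough raw depth. Drawing 2,180 reads will miss rare taxa, but Shannon and Bray-Curtis depend mostly on commoner ones, so that suits your question. Ethinylestradiol also sorbs and degrades, which is unlikely to erase a thousandfold dose difference, but renew it with water changes and measure it.

I would acclimate the polyps, distribute each source colony across treatments, equalise the vehicle and sample day 0 before dosing. Take a separate polyp from each tank on each date, freeze it immediately and macerate consistently. Sequence the blanks alongside, screen for contaminants, then filter, cluster and subsample as planned.

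Model Shannon diversity with treatment, day and their interaction, with aquarium as a random effect. Ordinate the Bray-Curtis distances and use PERMANOVA, keeping each aquarium's series together when permuting treatments, and check dispersion alongside.

Your plan can answer the question as it stands. Treated tanks diverging from vehicle after day 0 indicate an effect on community structure, whereas shared drift reflects time in captivity. A Bray-Curtis shift with unchanged Shannon means composition changed while diversity held. An effect only at 100 µg/L says little about environmental exposure, and no divergence means no detectable restructuring of the commoner taxa within 17 days.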